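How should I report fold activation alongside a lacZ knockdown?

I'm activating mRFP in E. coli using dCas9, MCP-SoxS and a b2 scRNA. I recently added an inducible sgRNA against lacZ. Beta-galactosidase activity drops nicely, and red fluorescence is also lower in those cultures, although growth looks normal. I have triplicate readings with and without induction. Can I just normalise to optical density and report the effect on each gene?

**Best answer:** Numbers like yours can come about when the second guide takes dCas9 away from the first. Roughly, the share of dCas9 holding your activator is Ka·A/(1 + Ka·A + Kr·R), with A and R the free activating and repressing guide concentrations, and Ka and Kr their affinities. If Kr is much larger, as seems likely for plain sgRNA, a little of it displaces lots of activator. Normalising cannot correct that.

The real fix is to put your lacZ spacer on b2 too, with the same single 3′ MS2 hairpin. Yes, it will recruit SoxS, but bound downstream of the promoter it still works as a roadblock. Provide MCP-SoxS for two guides, and express both modestly from tight promoters.

Then assay both genes uninduced, singly induced and doubly induced, making sure lacZ still goes down. Nobody has shown this holds everywhere, and other groups' experience varies, so also try a spacer that matches nothing, in each scaffold. If only the plain version dims mRFP, that supports the diagnosis. If both do, turn guide expression down.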